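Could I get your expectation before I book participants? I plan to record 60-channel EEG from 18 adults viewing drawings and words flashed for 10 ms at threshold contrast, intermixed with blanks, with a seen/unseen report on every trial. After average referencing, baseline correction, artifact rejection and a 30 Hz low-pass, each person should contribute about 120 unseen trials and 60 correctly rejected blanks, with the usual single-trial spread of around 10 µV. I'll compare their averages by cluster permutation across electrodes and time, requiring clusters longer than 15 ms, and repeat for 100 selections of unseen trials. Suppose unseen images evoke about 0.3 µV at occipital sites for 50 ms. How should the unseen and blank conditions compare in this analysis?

Let me start with how much noise survives the averaging. With a 10 µV spread, 120 unseen trials leave a standard error of about 0.9 µV, and 60 blanks leave about 1.3 µV. The difference between them therefore carries roughly 1.6 µV of noise per person. Across 18 people that becomes about 0.37 µV, even if everyone has exactly the same true response.

Your 0.3 µV signal is smaller than that, giving an expected t value near 0.8, against the 2.1 or so needed just to enter a cluster. At a single occipital electrode and time point, you would cross that threshold roughly one time in eight, before any correction.

Could clustering rescue it? It helps when many samples contribute independent evidence, but neighbouring electrodes share much of their noise, and 50 ms of data filtered at 30 Hz holds only about three independent samples at best. Noise itself easily forms clusters longer than 15 ms. The 100 selections won't help either, because they reuse the same recordings, and any trials you drop make each comparison noisier.

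So what would it take? For 80% power in one prespecified test at this noise level, you would need roughly 220 people, or about twelve times as many trials in both conditions. Averaging over a fixed occipital region and time window would reduce that somewhat. Blanks are the scarcer condition, so I would add those first, and use pilot data to measure the noise in that window before booking anyone.

As planned, the unseen and blank conditions will most likely show no significant difference even though the response is real, and that result could not tell you that unseen images go unprocessed.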